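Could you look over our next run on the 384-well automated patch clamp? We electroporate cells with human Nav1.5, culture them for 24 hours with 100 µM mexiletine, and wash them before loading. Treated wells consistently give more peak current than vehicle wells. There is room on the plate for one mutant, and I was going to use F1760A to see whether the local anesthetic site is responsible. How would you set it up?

Give that slot to Y1767A. Although F1760 dominates acute block, mexiletine's day-long enhancement persists in F1760A and vanishes in Y1767A, so your layout could falsely exclude the site on any recording platform.

Divide each wild-type and mutant electroporation between drug and vehicle, keeping your incubation and wash. Compare their drug-to-vehicle current density ratios through a construct-by-treatment interaction, nesting wells within independent electroporations. Expect wild type above one and Y1767A around one. That would support binding, but the evidence is indirect, so check the mutant's gating and baseline expression too.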